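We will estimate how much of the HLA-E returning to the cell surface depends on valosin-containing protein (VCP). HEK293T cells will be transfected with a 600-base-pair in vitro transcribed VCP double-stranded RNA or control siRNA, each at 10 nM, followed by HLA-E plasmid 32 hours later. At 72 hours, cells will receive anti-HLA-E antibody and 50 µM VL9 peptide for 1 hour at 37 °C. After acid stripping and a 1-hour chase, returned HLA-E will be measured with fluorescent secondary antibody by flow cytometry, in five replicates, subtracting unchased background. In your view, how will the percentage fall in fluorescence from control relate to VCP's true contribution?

I'll start with the RNA entering the cell. At 600 base pairs, 10 nM is roughly 4 µg/ml, nearly thirty times the mass of the control siRNA. Some is diced and silences VCP. Those fragments could hit other transcripts, but each is dilute, so I doubt that matters much. The undiced duplex matters more, because in human cells it can activate PKR, OAS–RNase L and interferon signalling. HEK293T cells have weak spots in innate sensing, but retain PKR, so I expect reduced translation and stress that the short control won't reproduce.

The HLA-E plasmid arrives 32 hours later in these compromised cells. Less HLA-E is made, so less reaches the surface, picks up antibody and is internalized. Acid removes the surface label, leaving a smaller internal pool to return, stay inside or be degraded. The secondary antibody sees only what returns. Subtracting unchased background corrects for incomplete stripping, but not for pool size. Halving that pool would give a 50% fall with recycling entirely unchanged. Incomplete knockdown pushes the other way, but I can't count on it to compensate.

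I therefore expect the percentage fall to overstate VCP's contribution, possibly greatly, and it could appear even if VCP contributes nothing. I would replace the long RNA with two independent, roughly 21-nucleotide VCP siRNAs, confirm protein depletion and comparable HLA-E expression, and express returned signal as a fraction of the labelled internal pool present before the chase.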